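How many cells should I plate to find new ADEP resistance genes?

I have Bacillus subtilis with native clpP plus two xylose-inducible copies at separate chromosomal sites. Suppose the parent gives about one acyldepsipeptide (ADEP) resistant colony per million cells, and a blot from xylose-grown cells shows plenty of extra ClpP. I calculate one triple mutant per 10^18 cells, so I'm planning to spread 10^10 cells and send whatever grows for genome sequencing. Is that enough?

Best answer: Plan for something like ten thousand colonies from that many cells. In B. subtilis with two extra induced clpP copies, ADEP resistance still appears at roughly the single-copy frequency, and the clones have only one copy mutated. Your calculation assumes that all three must change.

The likely reason is that defective subunits trap normal ones in inactive complexes. That has been shown for one purified variant, but it isn't established that a minority of mutant subunits is enough. You can proceed without resolving that.

1. Measure the minimal inhibitory concentration (MIC) of the parent and of the induced strain. Induction makes cells more susceptible, so one fixed concentration would give an unequal comparison.

2. Run a small pilot. Plate independent cultures of both strains side by side, using the same ADEP at the same multiple of each strain's MIC. Plate dilutions without drug too, and divide resistant colonies by viable cells plated. Similar frequencies mean the added copies have failed to mask resistance.

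3. Do the blot under four conditions: no additions, xylose alone, ADEP alone and both. The added copies look well expressed without drug, but ADEP induces the native copy, which then far outproduces the pair. Expression during exposure is the dosage that matters. This reveals the imbalance, though correcting it isn't an established way to restore masking.

4. Purify resistant isolates and group them by MIC. Expect native-copy mutants to be highly resistant. Added-copy mutants have much lower MICs that still far exceed the parent's, so an intermediate group is no evidence of a new target.

5. Amplify each of the three loci separately, including its promoter, and sequence isolates from every group. Checking only the native gene would make added-copy mutants look novel.

Treat each colony as a clpP mutant until those reads show otherwise, and spend your genome budget on isolates with all three loci intact.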